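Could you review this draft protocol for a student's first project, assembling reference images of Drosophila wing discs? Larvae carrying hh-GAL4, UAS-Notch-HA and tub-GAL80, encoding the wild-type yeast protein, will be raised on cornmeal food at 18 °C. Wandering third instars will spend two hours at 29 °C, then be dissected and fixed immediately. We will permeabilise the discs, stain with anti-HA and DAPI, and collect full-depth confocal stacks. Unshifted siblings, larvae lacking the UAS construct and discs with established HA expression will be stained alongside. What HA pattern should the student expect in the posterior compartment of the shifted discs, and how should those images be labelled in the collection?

The tempting expectation is HA staining throughout the posterior compartment, where hh-GAL4 is active. That requires the shift to release GAL4 from GAL80, followed by enough transcription and translation to give detectable Notch-HA. Two hours is short for this, but the more basic question is whether release happens at all.

Temperature control of this system depends on the temperature-sensitive mutant of GAL80. The stated construct encodes the wild-type protein, which comes from a yeast that grows well at 30 °C and remains an effective repressor in flies at 29 °C. Its natural release requires galactose and Gal3, a partner that flies lack, so cornmeal food will not relieve repression either. GAL4 should therefore stay inhibited at both temperatures, and a longer shift would not help.

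Some signal could conceivably arise by other routes. The hsp70 sequence in standard UAS vectors is a minimal promoter, and 29 °C is not a proper heat shock. A strong driver might partly escape GAL80, but tubulin-driven GAL80 generally suppresses well, and any standing leak would also appear in unshifted siblings. Endogenous Notch has no HA tag. Larvae lacking the UAS construct define antibody background, while the established HA-positive discs show that a blank result is not a staining failure. Permeabilisation and full-depth stacks make a missed intracellular or apical signal unlikely.

The shifted discs should thus show no specific posterior HA staining, or at most faint leak resembling that in unshifted siblings. The real risk is that they enter the collection as examples of induced Notch expression. They should be labelled with the full genotype and treatment as “GAL4 repressed by wild-type GAL80; 2 h at 29 °C; uninduced negative reference”, with the observed staining recorded. If induced images are wanted, the stock must be replaced with one carrying tub-GAL80ts, and the shift length established with a time course.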